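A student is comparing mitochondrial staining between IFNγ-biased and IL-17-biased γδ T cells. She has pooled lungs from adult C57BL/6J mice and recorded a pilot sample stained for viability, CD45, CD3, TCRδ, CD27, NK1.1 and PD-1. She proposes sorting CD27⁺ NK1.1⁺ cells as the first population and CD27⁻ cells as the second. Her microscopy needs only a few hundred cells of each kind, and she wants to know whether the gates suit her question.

**1. What would a hasty rejection of her gates get wrong?**

It would apply a problem from another strain to her animals. In FVB/n mice, NK1.1 is higher on CD27⁻, IL-17-biased γδ T cells, especially lung Vγ6⁺ cells, so IFNγ producers should be enriched with CD27 without requiring NK1.1. Her mice are C57BL/6J, in which NK1.1 is higher on the CD27⁺, IFNγ-biased subset. Her two markers point the same way, and she should use the conventional gates she proposed.

**2. How should she carry out the sort?**

She should first allow for roughly 5,000 sorted γδ T cells per lung, of which CD27⁺ cells are a minority. The double-positive frequency in her pilot file will tell her how many lungs to pool for imaging and quality checks.

At the sorter, she gates lymphocytes, excludes doublets and dead cells, and selects CD45⁺ CD3⁺ TCRδ⁺ events. She sets the CD27 and NK1.1 thresholds with fluorescence-minus-one controls. She then collects CD27⁺ NK1.1⁺ cells in one tube and CD27⁻ cells in another. Finally, she reruns a little of the first tube to confirm that it holds few CD3-bright, PD-1-high events, which would suggest Vγ6⁺ carryover.

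**3. How should she confirm and describe what she has collected?**

She treats spare aliquots with PMA, ionomycin and brefeldin A for three hours and stains intracellularly for IFNγ and IL-17A, keeping the imaging cells unstimulated. The double-positive fraction should lean toward IFNγ and the CD27⁻ fraction toward IL-17A. Including some rejected CD27⁺ NK1.1⁻ cells shows how much purity she gains for the cells lost, although yield matters little for such a small experiment.

She can then report her comparison as IFNγ-biased versus IL-17-biased cells. The word "biased" is needed because surface markers only enrich for function, and some CD27⁻ cells also express Ifng.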